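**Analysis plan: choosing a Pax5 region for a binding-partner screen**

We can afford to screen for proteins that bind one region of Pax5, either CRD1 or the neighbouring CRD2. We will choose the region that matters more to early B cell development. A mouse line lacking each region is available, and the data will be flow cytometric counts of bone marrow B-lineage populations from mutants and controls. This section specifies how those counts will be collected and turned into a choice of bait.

**Rationale.** Ranking the two homozygotes against wild type would compare the regions at unequal protein doses. Removing CRD1 raises Pax5 roughly two- to threefold in homozygous pro-B cells, whereas removing CRD2 alone raises it only slightly. Placing a CRD1 deletion over a null brings the level closer to normal and deepens the defect. A ranking from homozygotes could thus undervalue CRD1.

**Animals.** Each deletion will be studied at two doses. We include CRD2 despite its small rise because our choice depends on the size of each defect. Crossing Δ/+ with +/− will yield Δ/−, +/−, Δ/+ and +/+ in equal expected proportions. Δ/+ intercrosses will provide Δ/Δ.

**Protein.** Stage-matched Δ/−, Δ/Δ, +/− and +/+ cells will be stained intracellularly with an antibody to amino acids 154–284, which both mutants retain. With background taken from non-expressing cells, we will calculate:

Relative protein = (sample fluorescence − background) / (+/+ fluorescence − background)

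**Outcomes.** Pro-B, pre-B and immature B cells will be counted in all four genotypes in parallel at 3–5 weeks. The pro-B gate will omit CD19, which is largely missing from the severest mutants. Every count will be tabulated beside its protein level.

**Interpretation.** Partial compensation by surplus protein is the likely reason that CRD1 homozygotes fare better. Even so, Δ/− will not be treated as the true value, since a single copy might be insufficient at the onset of Pax5 expression, whatever survivors contain later. The +/− group measures loss of one intact copy and cannot exclude that possibility for a weakened allele.

**Decision rule.** If the same region ranks first at both doses, it becomes the bait. If the order changes, we will report the ranking as dose-dependent and choose the bait on practical grounds.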